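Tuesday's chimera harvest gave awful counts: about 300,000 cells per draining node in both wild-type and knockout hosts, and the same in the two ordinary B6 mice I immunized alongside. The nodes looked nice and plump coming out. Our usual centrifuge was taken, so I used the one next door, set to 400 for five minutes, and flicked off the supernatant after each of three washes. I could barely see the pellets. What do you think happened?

I'd bet that centrifuge was set to 400 rpm rather than 400 g. In a typical benchtop rotor that is only about 30 g, so most lymphocytes would have stayed suspended and gone out with each flick. That fits plump nodes, tiny pellets and equally poor counts in the ordinary B6 mice, and gives you no reason to doubt the chimeras.

1. Look at the display or last program next door, and ask which units they normally use.
2. If that doesn't settle it, split a counted spleen suspension and run three washes in each centrifuge, using Tuesday's setting next door. Save and count the supernatants, where a slow spin will leave most of the cells.
3. If it really was 400 g, a hard brake or the flicking may have dislodged loose pellets. Lower the brake and aspirate instead. If recovery is fine in both machines, count your next nodes straight after mashing to check for poor dissociation.

Next time, select RCF and spin at 400 g for five minutes in buffer with 2% serum, keeping the supernatants until you've counted.

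I wouldn't use Tuesday's absolute numbers. Treat the frequencies as provisional too, because slow spins favor larger cells and could enrich for blasts.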